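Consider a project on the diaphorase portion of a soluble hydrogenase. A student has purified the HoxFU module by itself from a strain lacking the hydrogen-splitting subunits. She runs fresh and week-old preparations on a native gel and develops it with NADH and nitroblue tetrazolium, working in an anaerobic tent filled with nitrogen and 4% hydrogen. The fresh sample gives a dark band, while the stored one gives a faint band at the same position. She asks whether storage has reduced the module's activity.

You may remember that tent gas can mislead us about hydrogenases. When hydrogen is the electron donor, a few percent may be too little to reveal some complexes, even major ones, and we take our inventory in a sealed vessel under 100% H2.

Now look at what this student has in her tray. Her electrons come from NADH and pass through the diaphorase to the tetrazolium. The preparation contains no hydrogen-splitting site to supply or reactivate. Hydrogen pressure therefore does not limit her stain, and she should carry on in the tent.

She needs only the usual controls. She loads equal protein, develops both lanes together in fresh NADH solution, and photographs them before the darker band saturates. She includes a strip without NADH to check the background and stains a duplicate for protein. If the protein bands match and the activity difference repeats, she can conclude that storage has lowered the diaphorase activity. If she wants to put a number on the loss, she should measure initial rates in a cuvette.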